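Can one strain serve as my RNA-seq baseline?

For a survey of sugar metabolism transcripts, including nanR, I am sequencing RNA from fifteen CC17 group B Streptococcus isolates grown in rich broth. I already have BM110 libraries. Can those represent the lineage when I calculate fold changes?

Each fold change compares normalized counts with your baseline, so its quirks enter every comparison. BM110 transforms readily because it lacks SagCOH1II, a restriction-modification system found in about 91% of CC17 isolates. That system's methylation increases nanR transcription, leaving BM110 as low as a deletion mutant. Most isolates will therefore appear upregulated.

Check the genomes for intact SagCOH1II, confirm activity with a methylation-blocked digest, and add a carrier baseline. Then compare expression by carriage, checking that noncarriers resemble BM110. Expect little effect on other genes in rich broth.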